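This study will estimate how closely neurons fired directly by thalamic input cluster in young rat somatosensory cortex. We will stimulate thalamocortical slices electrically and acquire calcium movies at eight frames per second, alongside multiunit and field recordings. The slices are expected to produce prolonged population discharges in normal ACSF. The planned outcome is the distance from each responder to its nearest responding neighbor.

Slow imaging cannot distinguish direct spikes from those driven by network bursts. Limited evidence from young mouse auditory slices shows that bursts can begin at lower currents than detectable early spiking. In rat somatosensory cortex this is only a risk, so we will first test about 10–150 μA, scoring both events separately in layers 4 and 5.

If early spiking is reliable and saturates below burst threshold, we will analyze movies taken there in normal ACSF. Otherwise, we will add 40 μM APV, using a current at which four pulses at 40 Hz consistently evoke bursts before the drug but not afterward. Those movies will qualify only if the early field potential persists.

We will patch selected responders to check for EPSP latency below 5 ms, spike latency below 10 ms and jitter below 1 ms, allowing later Martinotti-like spikes. Cells still firing after adding 10 μM CNQX to APV will be excluded as antidromic.

Because APV may silence direct responders despite a preserved field potential, we will report those distances as describing a possibly biased subset.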